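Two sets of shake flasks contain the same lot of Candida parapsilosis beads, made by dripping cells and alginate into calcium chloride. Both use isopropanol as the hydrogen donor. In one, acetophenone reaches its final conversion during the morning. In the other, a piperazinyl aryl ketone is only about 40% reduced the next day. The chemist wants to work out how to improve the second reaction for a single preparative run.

Start from what a conversion reading measures. As a simple illustration, let X = P(1 − exp(−kt)), where P is the plateau, t is time and k reflects both enzyme activity and transport through the gel. When kt is large, raising k hardly changes X. When kt is small, X is roughly Pkt. Acetophenone's endpoint therefore cannot show that the beads are as good as they could be, while the slow ketone responds to any improvement.

Next, consider what could alter k. The crosslinking ion shapes the gel and also bathes the cells, whose well-characterized carbonyl reductase is a zinc enzyme. That enzyme can recycle NADH from isopropanol, so choosing calcium to protect viability may achieve little. In practice, fresh zinc beads can convert slow amino ketones substantially further, although the mechanism remains untested.

Finally, count the uses. By around six cycles, expect zinc beads to keep roughly a tenth of their activity and calcium beads a third or so. One run never incurs that cost, which makes zinc the first choice here.

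1. Dissolve 0.8 g sodium alginate in 40 mL water at 50 °C and let it cool.
2. Stir in 4 g lyophilized cells suspended in 20 mL water, and mix for an hour.
3. Form 1.5–2 mm beads in chilled 2% w/v zinc chloride, with a matched portion in 2% w/v calcium chloride.
4. Allow 12 hours for curing, followed by three washes in 50 mM Tris, pH 7.5.
5. Shake at 30 °C with 10 mM ketone and 4% v/v isopropanol, using 0.3 g beads per mL of 25 mM Tris, pH 7.0. Include free cells at equal biomass and ketone concentration.
6. Determine X at 2, 4, 8 and 24 hours, and establish enantiomeric excess before enlarging the run.

The recipe is unoptimized and lightly replicated, so let these curves decide.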